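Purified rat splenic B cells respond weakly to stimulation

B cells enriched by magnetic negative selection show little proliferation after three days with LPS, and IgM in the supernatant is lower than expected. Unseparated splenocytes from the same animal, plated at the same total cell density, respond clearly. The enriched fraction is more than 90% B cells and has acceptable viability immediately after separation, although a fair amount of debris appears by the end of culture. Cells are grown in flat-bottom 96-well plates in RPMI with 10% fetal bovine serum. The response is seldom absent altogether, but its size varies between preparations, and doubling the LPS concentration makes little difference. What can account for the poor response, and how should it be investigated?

First check whether the cocktail contains anti-CD4. Unlike in mice, most rat marginal zone B cells carry CD4, so it can be expected to remove many of the best LPS responders while B cell purity stays high. Otherwise, the likeliest explanation is that purification removes accessory cell support. Rat B cells respond less strongly to LPS than mouse B cells, and macrophages, dendritic cells and T cells supply survival factors and cytokines. Variable carryover of marginal zone or accessory cells would explain the differences between preparations, and the lack of a dose effect suggests LPS is not limiting.

The causes to consider, in order, are these:

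1. The most responsive cells are being depleted. The extent is uncertain, so count marginal zone B cells (IgM-high, IgD-low, HIS57-bright) and follicular cells before and after separation. Much lower marginal zone recovery indicates selective loss. Omit anti-CD4, removing T cells through CD3 or TCRαβ and myeloid cells through CD11b/c, and check that no remaining antibody stains either subset.
2. Accessory support is missing. Add back 5 to 10% irradiated splenocytes or adherent spleen cells, or try 25% supernatant from stimulated splenocytes. BAFF at 50 to 100 ng/mL is a defined alternative for supporting survival.
3. Culture conditions are marginal for pure B cells. Include 50 µM fresh 2-mercaptoethanol, an important fix if it is currently absent, because macrophages otherwise help supply the thiols lymphocytes need. Compare round-bottom wells at 100,000 to 400,000 cells each, and test another serum lot.
4. Separation causes delayed injury, which immediate viability testing misses. Shorten handling, use azide-free reagents and wash out EDTA before plating.

The quickest functional test is one plate from one spleen containing untouched splenocytes, purified B cells (prepared with and without any anti-CD4), B cells with add-back, and the two separated fractions recombined in their original proportions. Run each with and without 10 µg/mL LPS, with 2-mercaptoethanol throughout and an accessory-only control. Rescue by add-back indicates missing support, whereas failure of the recombined cells points to processing damage. Rescue only by full recombination or by omitting anti-CD4 suggests that responders or essential helpers are in the retained fraction.

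Measure viability and CD86 at 24 hours, dye dilution within the B cell gate at 72 hours, and IgM at days five to seven, since day three is early for secretion. If the cultures must remain pure, try a B-class CpG oligonucleotide, or CD40 stimulation with rat IL-4 when proliferation is the main readout.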